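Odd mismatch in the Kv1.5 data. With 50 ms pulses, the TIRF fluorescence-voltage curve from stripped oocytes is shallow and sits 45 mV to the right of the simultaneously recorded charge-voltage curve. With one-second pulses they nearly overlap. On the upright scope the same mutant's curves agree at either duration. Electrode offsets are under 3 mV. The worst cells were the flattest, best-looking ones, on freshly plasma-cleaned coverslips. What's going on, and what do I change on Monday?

The membrane against the glass is most likely charging too slowly. A stripped oocyte sticks tightly to plasma-cleaned glass, leaving a thin, resistive film of saline through which the footprint must charge. TIRF sees only that membrane, whereas the charge comes mostly from the well-clamped remainder. At 50 ms the footprint hasn't reached the command voltage, so its curve looks shallow and shifted, but by one second it has caught up. The upright scope views freely bathed membrane, which explains the agreement there.

On Monday, I would do the following.

1. Hold the membrane off the glass with a hydrated, conductive cushion thin enough for TIRF. Cover cleaned coverslips for 30 minutes with polyethylenimine (PEI, molecular weight about 750,000) at about 8.6 mg/mL in ND96 with 20 mM HEPES, pH 7.4. Rinse extensively with saline and keep them wet. PEI works despite its positive charge, whereas BSA reduces sticking but adds only a few nanometres. Keep a few bare coverslips for comparison.

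2. Keep the contact small. Record soon after settling, and avoid pressing the oocyte down with the electrodes. Accept a dimmer image, since a wider gap improves electrical access but weakens excitation.

3. Analyse the rim and centre separately. Cleft charging predicts a fast rim and a slow centre, with the largest shift in the middle. You can check this in your existing movies beforehand.

4. Run 50, 200 and 1,000 ms pulses on each cell, allowing a few seconds at holding because the footprint also discharges slowly. Keep regions whose time course matches the upright recordings and whose 50 ms midpoint is within about 5 to 10 mV of the charge curve.

5. Measure footprint charging on both surfaces using spare oocytes stained with the fast voltage dye di-8-ANEPPS. It should be several times faster than your fastest transition, which even PEI may not achieve.

If the rim is just as slow and the cushion doesn't help, record a stripped oocyte's free surface on the upright scope to test whether stripping itself alters gating. If you can't get a fast footprint, use TIRF for long-pulse measurements, bearing in mind that slow inactivation can contribute, and take kinetics from the upright scope.

Don't correct the old curves by subtracting 45 mV, because the error varies with voltage, time and position. Raising the clamp gain won't remove it either.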